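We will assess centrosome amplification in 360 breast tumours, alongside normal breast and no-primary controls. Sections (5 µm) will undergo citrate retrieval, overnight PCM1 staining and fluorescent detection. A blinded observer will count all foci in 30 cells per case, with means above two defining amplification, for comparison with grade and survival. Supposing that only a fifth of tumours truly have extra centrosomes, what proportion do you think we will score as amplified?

PCM1 marks centriolar satellites, the numerous granules scattered around the centrosome and through the cytoplasm. A cell with one normal centrosome can therefore show many foci. Sectioning and merging of neighbouring granules will reduce the count, but are unlikely to bring the mean down to two.

If all foci are counted, I expect most tumours, possibly nearly all, to score as amplified, far above the true fifth. Normal breast will probably exceed the threshold too, while clean no-primary controls will offer false reassurance. Associations with grade or survival could not be attributed to centrosome number. Stain for pericentrin with gamma-tubulin instead, count coincident foci, and set the threshold against normal breast.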